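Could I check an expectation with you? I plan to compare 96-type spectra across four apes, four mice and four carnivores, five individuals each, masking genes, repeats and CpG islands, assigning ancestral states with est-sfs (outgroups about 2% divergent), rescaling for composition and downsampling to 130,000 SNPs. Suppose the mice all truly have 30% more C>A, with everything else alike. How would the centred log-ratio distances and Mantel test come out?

I start with what the distance responds to, which is any change in ratios among mutation types. Multiplying the 16 C>A types by 1.3 raises their centred log-ratios by about 0.22 and lowers the other 80 by 0.04, giving a distance of 0.96.

Could sampling hide that? With 130,000 SNPs, I get about 1,350 per type, but rare CpG transversions contribute disproportionate noise. I roughly estimate a distance of 0.4 to 0.7 between identical spectra, so the shift should remain clear.

Could wrong ancestral states imitate it? Errors shared by relatives could create phylogenetic signal, but with 2% divergence and est-sfs, I would expect roughly a percent or two overall, concentrated at CpGs. These mainly turn C>T into apparent T>C. To rival the real effect, errors would have to differ between clades enough to shift many types by tens of percent. With comparable outgroups and composition rescaled, I find that unlikely. Without the C>A excess, I would expect all pairs near the noise floor and little Mantel correlation.

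So I expect the mice to separate cleanly, at roughly 1.0 to 1.2 from everything else, with C>A driving the separation. Within-clade and ape–carnivore distances should stay near 0.4 to 0.7. Permuting the twelve species, the Mantel test should be positive and significant, with r roughly 0.5 to 0.6 on a time tree and p around 0.01 or below. The correlation is imperfect because apes and carnivores are distant relatives with matching spectra, so it reflects one clade's shift and does not establish steady divergence.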